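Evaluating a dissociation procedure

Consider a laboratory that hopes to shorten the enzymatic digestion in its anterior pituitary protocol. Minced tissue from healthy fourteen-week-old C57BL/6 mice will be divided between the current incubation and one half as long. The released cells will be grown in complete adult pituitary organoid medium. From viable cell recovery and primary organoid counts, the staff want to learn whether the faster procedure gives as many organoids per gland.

Before counts are compared, it is worth asking whether the medium disadvantages one group. This happens when day-seven mouse pituitary is compared with adult tissue. The complete formulation lowers neonatal primary yield, and both ages must then also be grown in a reduced formulation. Here, however, all the tissue comes from healthy adults, whose primary yield is not detectably different between the two. The customary medium is appropriate.

Prepare at least three independent tissue pools and divide each evenly between the digestion times. Record viable cell recovery, seed equal numbers under matched conditions, and feed all cultures from one batch of medium. Count on the same day before passaging, applying one size threshold throughout.

For each treatment, multiply organoids per cell seeded by viable cells recovered per gland equivalent. This gives organoids per gland and captures losses at either stage. Compare the two values within each pool. The laboratory should retain complete medium and adopt the shorter digestion if its yield stays consistently within a margin agreed in advance.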